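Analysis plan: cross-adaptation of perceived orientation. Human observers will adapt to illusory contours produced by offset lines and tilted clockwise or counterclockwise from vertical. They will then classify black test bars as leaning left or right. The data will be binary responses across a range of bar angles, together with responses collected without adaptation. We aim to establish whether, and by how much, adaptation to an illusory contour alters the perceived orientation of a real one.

The primary measure will be transfer to a bar shown among lines resembling the inducers. Aftereffects weaken when adaptor and test backgrounds differ, so gray alone can miss transfer even at equal mean luminance.

1. We will build the matched background by copying the inducers' orientation, width, spacing and luminance and removing the offsets. These continuous lines will lie midway between the adaptor's line positions, with the bar drawn on top.

2. We will also test on uniform gray of the same mean luminance.

3. To control for intersections and luminance, we will add two backgrounds of short lines, one parallel and one orthogonal to the inducers, with equal total length. Both will leave a central strip clear of lines, wide enough for the bar at every tilt. Line ends and positions will be jittered so that they form no contour and offer no tilt cue.

4. Every observer will complete adapted and unadapted blocks on all four backgrounds, in counterbalanced order. A bar-to-bar condition with its own baseline will provide a reference.

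5. We will fit a psychometric function for each observer and condition and take its 50 percent point as subjective vertical. The aftereffect will be the adapted value minus the baseline on that same background, which cancels additive biases from the lines. Shifts will be signed so that repulsion is positive before adaptor directions are averaged.

6. We will calculate matched minus gray, and parallel minus orthogonal, within observers, with confidence intervals. We expect both differences to be positive. Orthogonal lines still support some transfer and will not be treated as a zero point. We expect matched transfer to remain well below the bar-to-bar effect.

7. We will report all backgrounds together. A reliable aftereffect on the matched background will be taken as transfer, whether or not one appears on gray.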